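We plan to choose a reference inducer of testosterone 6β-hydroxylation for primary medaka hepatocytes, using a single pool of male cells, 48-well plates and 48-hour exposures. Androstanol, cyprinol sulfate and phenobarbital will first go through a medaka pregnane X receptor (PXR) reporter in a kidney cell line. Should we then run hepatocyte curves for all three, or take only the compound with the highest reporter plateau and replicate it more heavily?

Variation between fish is the usual argument for more replicates, but one cell pool puts all your treatments on the same footing. I would think harder about letting one kind of cell pick the winner for another. A response depends both on how well a compound activates its receptor and on how much survives to reach it. Cells that remove some candidates faster than others can therefore reorder them.

Your shortlist includes a steroid and a bile salt, both of which liver cells are equipped to process. The kidney line might flatter them, and you could discard your best inducer without ever trying it.

In zebrafish hepatocytes, PXR reporters roughly predict the inducing concentrations but can misrank the maxima. Although fish lack the constitutive androstane receptor, through which phenobarbital classically acts, millimolar phenobarbital gives about twice the 6β-hydroxylation of androstanol, the stronger reporter agonist. Faster clearance is a possible, untested explanation. For medaka this is only grounds for suspicion, since induction differs among species.

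Settle it by running all three. Centre each curve on its half-maximal reporter concentration where you have one, extend phenobarbital to about 3 mM, and check viability. Fit potency and maximum separately. If a good reporter agonist induces weakly, measure how much remains in the medium. Choose your reference by the maximum it reaches in the medaka hepatocytes.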